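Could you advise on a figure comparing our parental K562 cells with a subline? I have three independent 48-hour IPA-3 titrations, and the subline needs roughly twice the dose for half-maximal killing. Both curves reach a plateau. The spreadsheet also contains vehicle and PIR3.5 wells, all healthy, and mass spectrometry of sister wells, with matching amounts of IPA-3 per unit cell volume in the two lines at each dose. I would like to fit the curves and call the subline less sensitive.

Go ahead with the standard comparison. Ranking cells by the dose added to the medium goes wrong when they accumulate different amounts of IPA-3, as can happen between lines or seeding densities. A line can then look resistant merely because it contains less drug. Your sister wells show equal intracellular concentrations, so the added dose is a fair axis and needs no correction.

Plot percent death against log concentration, and fit a four-parameter logistic curve for each line in each experiment. Within each experiment, subtract the parental log EC50 from the subline's log EC50. Average those three differences, calculate a 95% confidence interval, and back-transform to obtain the fold shift. Use the independent experiments as your replicates, and show the vehicle and PIR3.5 values beside the curves.

If the interval for the ratio lies above one, write that the subline is less sensitive to IPA-3 under these conditions. Mention the intracellular measurements in the legend. Whether PAK signaling explains the shift is a separate question, which this figure does not need to settle.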